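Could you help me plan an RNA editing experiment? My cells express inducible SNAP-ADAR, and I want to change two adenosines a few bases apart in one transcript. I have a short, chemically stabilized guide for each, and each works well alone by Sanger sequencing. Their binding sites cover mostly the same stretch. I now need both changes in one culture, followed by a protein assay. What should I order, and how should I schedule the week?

Keep the two guides you have and deliver them in one transfection mix. The shared binding site may suggest giving them on different days or ordering a dual-site guide, but that assumes a stabilized guide stays on its target. These guides appear to bind, edit and leave. The edit remains, and the transcript becomes available to the other guide.

1. Induce the editor 24 hours ahead and maintain induction.
2. Mix the guides at their validated doses. A reasonable start is 2 pmol each in 150 µL, reverse-transfected into 50,000 cells per well of a 96-well plate. Keep the total modest, because both guides bind covalently to the same limited enzyme pool.
3. In parallel, transfect each guide with a non-overlapping guide that also recruits the enzyme, matching the total dose.
4. For the protein assay, transfect again at 48 hours and stimulate or assay at about 72 hours. Old protein must turn over, and editing fades after about three days in rapidly dividing cells. This timing comes from single-guide use, so adjust it to your protein.
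5. Extract RNA and sequester residual guides with complementary DNA before reverse transcription. Calculate each site's yield from Sanger peak heights as G/(A+G).
6. Compare the conditions. If yields hold, carry on. If they fall with any partner, titrate the dose, since enzyme or delivery is probably limiting. Try staggering or redesign only if the loss is specific to the overlapping pair.
7. If both edits must share a molecule, sequence individual amplicons. Bulk yields p and q only place that fraction between max(0, p+q−1) and min(p, q).

Direct evidence is thin and brief binding is inferred, so keep the controls in step 3. One mix is the simplest supported start, though it is not a proven optimum.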